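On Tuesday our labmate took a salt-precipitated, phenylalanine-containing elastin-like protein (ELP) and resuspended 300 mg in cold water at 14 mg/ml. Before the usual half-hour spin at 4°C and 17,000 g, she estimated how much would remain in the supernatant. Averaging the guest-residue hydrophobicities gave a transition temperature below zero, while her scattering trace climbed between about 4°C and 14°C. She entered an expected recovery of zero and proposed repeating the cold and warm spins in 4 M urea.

An entry of zero writes off a batch that is probably mostly recoverable. A hydrophobicity average gives one temperature, but aggregation spans a range, and her own trace puts 4°C at the very beginning of it. A better first estimate is about 195 mg in the supernatant after half an hour, or 240 mg after a brief spin, probably because fewer aggregates have time to settle.

The urea should wait. At 4 M it can lift the transition above 50°C, so the warm spin might collect nothing.

She should stay in water and try 2 minutes first. Since those estimates are not established across constructs or rotors, she should also spin aliquots for times up to 30 minutes, note their final temperatures, and quantify both fractions by densitometry. With volumes and dilutions accounted for, loss is pellet ELP over total ELP, and expected recovery is 300 mg × (1 − loss). After the shortest spin that removes contaminants, she can leave the supernatant at room temperature for 30 minutes and pellet the product for 20 minutes at 25°C.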